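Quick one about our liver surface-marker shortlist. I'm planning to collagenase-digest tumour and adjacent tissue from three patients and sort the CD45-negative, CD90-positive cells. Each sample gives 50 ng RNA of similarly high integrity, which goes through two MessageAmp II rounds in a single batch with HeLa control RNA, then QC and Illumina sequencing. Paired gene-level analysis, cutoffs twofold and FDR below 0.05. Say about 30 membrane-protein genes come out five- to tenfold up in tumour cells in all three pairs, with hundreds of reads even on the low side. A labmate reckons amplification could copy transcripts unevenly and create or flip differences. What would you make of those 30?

Let's start with what a read count responds to: the amount of a transcript in the sorted cells, multiplied by how efficiently we amplify and sequence it. Your labmate is right that this efficiency varies, since two rounds shorten the products and favour 3′ ends and certain sequences. But we compare each gene with itself. If it copies at a third of the average efficiency in both samples, that factor cancels in the ratio.

Now suppose there were no true differences. To produce our list, amplification would have to favour the same genes at least fivefold in the tumour sample, three times over. Unequal degradation, input or batch could do some of that, but we have matched all three. Random sampling is also too small, because 50 ng represents roughly thousands of cells, and genes giving hundreds of reads should start from many molecules. We would expect scatter around a ratio of one, mostly within roughly twofold and worst for rare transcripts. That could flip a marginal hit, but hardly these.

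What else could give the signal? CD90 also marks fibroblasts, activated stellate cells and some endothelium, so our gate may collect a different mixture from tumour than from adjacent liver. That could readily give fivefold differences. They would still be real differences between the sorted populations, but we should look at collagen, PDGFRB and PECAM1 expression before assigning them to malignant cells.

So we should take the 30 as real, strongly enriched transcripts in the tumour CD90-positive fraction and keep them on the shortlist. Amplification may have shifted the exact ratios somewhat, but it is very unlikely to have created or reversed them. Our next step is antibody staining or flow cytometry on the best candidates, to establish that the protein reaches the surface and which cells carry it.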